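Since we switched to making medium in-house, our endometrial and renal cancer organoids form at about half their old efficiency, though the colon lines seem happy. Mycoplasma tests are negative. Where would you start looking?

I'd start with your EGF. Adult renal cancer organoids generally need it, and endometrial media rely on it too. Colorectal lines with KRAS or BRAF mutations can often thrive in a batch that fails more dependent cultures.

1. A degraded or misdiluted stock is likeliest. Recheck EGF (50 ng/mL) first, then A83-01 for endometrial lines (usually 500 nM) and nicotinamide, which can inhibit growth at 10 mM. Use fresh B27 and growth factor aliquots, and finish complete medium within two weeks.

2. The recipe may lack something the old medium supplied. Check each tissue's protocol, particularly for FGF10 and oestradiol for endometrial lines, and 10 µM Y-27632 after splitting.

3. Weak R-spondin or Wnt conditioned medium could affect the endometrial lines. Compare it with a good batch in a TOPFlash assay, including a little Wnt3a when testing R-spondin. Replace it or use recombinant R-spondin 1 at 250 to 500 ng/mL. This is less likely for renal cancer lines, which generally need neither R-spondin nor A83-01.

To separate these, seed one renal and one endometrial line in triplicate, using equal cell numbers and one matrix lot. Compare the old medium, yours, yours with new EGF, yours with commercial R-spondin (plus Wnt surrogate if you use Wnt), yours with any missing supplements, and yours from fresh stocks. Count organoids at days 7 to 10, and again at day 14. If R-spondin or A83-01 rescues the renal line, check that it still carries the tumour's mutations. Lines can vary, but both factors help normal kidney cells grow.

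If the old medium also fails, try another matrix lot and an earlier passage. Otherwise, keep valuable lines on it until your version matches.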